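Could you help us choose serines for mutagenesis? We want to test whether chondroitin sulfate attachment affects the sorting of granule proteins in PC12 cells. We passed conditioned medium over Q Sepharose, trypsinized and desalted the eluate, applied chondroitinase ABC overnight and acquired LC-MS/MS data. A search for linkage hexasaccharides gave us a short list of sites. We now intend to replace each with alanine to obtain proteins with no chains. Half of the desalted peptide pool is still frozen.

Anion-exchange fractions of culture medium contain nucleic acids as well as glycosaminoglycans, and nucleic acids inhibit chondroitinase ABC. An overnight digest can therefore carry mostly octasaccharide stubs, which your search ignores. If a site appears only in that form, your supposedly chain-free mutant could retain a chain. Complete the map before ordering constructs.

1. Search your existing files again. Set the serine addition to 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four additional disaccharides and s is the sulfate count. Permit sialic acid at 291.0954 Da, then trim the list according to spectra you have verified.

2. Split the frozen pool. Give one portion benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. This is the most important change. Handle the other identically without nuclease.

3. If a pilot digest contains abundant nonsulfated oligosaccharides, compare their fragmentation with hyaluronan and chondroitin standards. For confirmed hyaluronan, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then leave overnight. The case for interference by hyaluronan is weaker.

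4. Heat-inactivate, wash away the fragments on an ultrafilter that retains the glycopeptides, and then add chondroitinase ABC.

5. For both portions, total each stub length over charge states, adducts and sulfate losses. Hexasaccharides should dominate after cleanup. The evidence is narrow and comes from pronase preparations, so this tells you how much your tryptic material is affected.

6. Examine the released sugars in negative mode at m/z 458.06, distinguishing singly charged monosulfated disaccharides from doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are under about 1% of products and nothing longer remains.

Design the mutants from all verified sites, whichever stub length revealed them.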